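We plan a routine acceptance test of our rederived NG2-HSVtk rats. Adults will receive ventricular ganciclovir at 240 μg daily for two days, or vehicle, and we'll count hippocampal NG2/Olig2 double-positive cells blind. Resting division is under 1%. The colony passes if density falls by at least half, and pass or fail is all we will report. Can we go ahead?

You have a sustained attack on dividing cells in a population that divides to replace its dead. That combination can produce far more loss than resting division suggests. With your regimen, hippocampal NG2 glia can fall by about 85% in a day and over 99% in two, probably because each round of deaths recruits new targets. This would upset any experiment that needed survivors or a particular intermediate density.

Yours needs neither. Your criterion sets only a minimum loss, so a 60% fall and a 99% fall give the same verdict. Other labs' results are mixed, but your planned counts are already the check on whether your colony responds. Run the test as written, compare the densities at two days, and pass the colony if at least half the cells are gone.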